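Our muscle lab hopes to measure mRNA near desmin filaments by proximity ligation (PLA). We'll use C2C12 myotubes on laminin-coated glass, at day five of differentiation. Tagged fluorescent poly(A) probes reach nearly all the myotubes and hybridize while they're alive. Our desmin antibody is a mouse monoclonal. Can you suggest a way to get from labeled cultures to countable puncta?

Delivery into myotubes would be the usual anxiety, but your probes already reach nearly all of them.

I'd concentrate on how you preserve a sample whose signal depends on two things at once. A method that keeps each one detectable need not keep their proximity equally detectable, so inspecting them individually can give false confidence.

Desmin's relative vimentin behaves this way. Methanol and acetone give more mRNA PLA signal than 1% paraformaldehyde, even in cytoskeletal buffer, with similar immunofluorescence and no detectable probe loss. The mechanism is unsettled, and desmin may differ. Still, automatically reaching for paraformaldehyde could make a substantial association look slight.

With the probes bound in advance, fix for whatever suits desmin, and find that out by PLA. Split cultures after 15 minutes' recovery. Half get cold methanol for 10 minutes and cold acetone for 2. The others get 1% paraformaldehyde for 10 minutes and 0.2% Triton X-100 for 5.

Score puncta per probe volume in about 30 myotubes each, then repeat. Under both fixations, include untagged probes and a confirmed disruption of desmin filaments, which should leave very little signal. Keep the method with the strongest specific PLA signal, provided that probe volume and filament structure survive.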